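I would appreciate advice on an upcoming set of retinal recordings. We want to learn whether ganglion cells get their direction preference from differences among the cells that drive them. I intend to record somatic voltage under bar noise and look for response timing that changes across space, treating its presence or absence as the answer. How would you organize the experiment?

Measure individual inputs in both space and time. In ganglion cell simulations, size, surround and inhibitory differences produce selectivity without distinctively changing the somatic map, and center size nearly rivals kinetics.

First image glutamate release from entry-side and exit-side terminals in a few cells during noise and flashes. Check that you can resolve width, surround and timing differences against repeat variability. Then map more terminals and regress each property on position along the preferred axis, accounting for cell and animal. Keep input mechanisms under consideration even if somatic timing is uniform.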